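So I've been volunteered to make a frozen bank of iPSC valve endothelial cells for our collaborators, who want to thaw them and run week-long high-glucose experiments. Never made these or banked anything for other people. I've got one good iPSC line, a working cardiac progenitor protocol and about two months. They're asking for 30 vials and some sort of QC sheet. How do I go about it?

I'd run one small pilot, then freeze a single large batch at early passage. Two months is enough, with little room for repeats.

1. This week, agree on cells per vial, medium and acceptance criteria, and check that the line's transfer terms allow sharing.
2. In weeks 1 to 3, pilot your progenitors in E6 with 100 ng/mL VEGF alone for six days, alongside a published VEGF, BMP4 and TGFβ1 recipe. The last two factors can encourage later mesenchymal drift, even in cells that initially stain well. Yield and drift vary between labs and progenitor protocols, so hold both for another week in 100 ng/mL VEGF and choose by CD31 yield and retention. Enrich with CD144 beads, expand on fibronectin and test freezing.
3. In weeks 4 to 6, scale up for 40 vials of 0.5 to 1 million cells, leaving spares for QC. Pool at passage 1 or 2, freeze in CryoStor CS10 or medium with serum and 10% DMSO at 1°C per minute, and transfer to nitrogen vapour the next day.
4. In weeks 7 and 8, thaw three vials and culture for a full week in the agreed medium, since drift could mask a glucose effect.

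On the QC sheet, report lot, passage, count, post-thaw viability (aim above 80%), CD31/CD144 positivity (above 90%), NFATC1, day-seven CD31 and SMA, mycoplasma, sterility, STR identity and parental karyotype. Call them valve endothelial-like, as no marker is definitive. If yield falls short, bank two separately tested lots.

Ship a trial vial first with thawing instructions, specifying continued 100 ng/mL VEGF. Include the medium's glucose concentration, because DMEM/F12 and E6 already contain about 17.5 mM. They'll typically want 5.5 versus 25 mM, with a mannitol osmotic control.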